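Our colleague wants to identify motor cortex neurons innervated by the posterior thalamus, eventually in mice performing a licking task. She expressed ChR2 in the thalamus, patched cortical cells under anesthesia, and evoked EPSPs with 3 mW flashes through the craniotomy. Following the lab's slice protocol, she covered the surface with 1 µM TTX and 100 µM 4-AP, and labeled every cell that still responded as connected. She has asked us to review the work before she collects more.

These labels are not yet reliable. Micromolar TTX on the surface may leave deeper neurons firing, so indirect EPSPs could pass as direct. The 4-AP is also an avoidable convulsant, because with sufficiently bright light, direct EPSPs in vivo withstand TTX without any rescue. She should raise the light power, raise the TTX dose and omit the 4-AP, as follows.

1. Measure baseline amplitude and onset with 2 ms pulses, delivered singly and in short trains, at about 20 mW over a spot about 400 µm wide. Her dim flashes can delay direct responses until they resemble indirect ones.
2. Cover the cortex with 1 mM TTX alone. Inject current to confirm that the recorded neuron can no longer fire.
3. Deliver the same stimuli again. Cells that retain an EPSP are connected, and those that lose it have no detectable direct input.
4. In a subset, apply 20 mM NBQX and 30 mM AP5 topically. A synaptic response should disappear. Inspect the histology for opsin-expressing cell bodies near the recording site, which could imitate thalamic input.
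5. Collect roughly 15 cells for this pathway, plot their pre-drug latencies by group, and select the cutoff that separates them best. It should lie near 5 ms.
6. Apply that cutoff without drugs during the licking task, using the same illumination. Substantial overlap between the calibration groups would mean that she still needs TTX. If possible, she should also confirm that the procedure recovers a known pattern, such as whisker sensory input favoring superficial motor cortex.

The evidence for this approach is limited to a few pathways in mouse motor cortex. The lowest effective TTX dose is unknown, and weak connections may escape detection. Dimmer light, poorer expression or deeper cells call for recalibration. Should a known direct pathway fall silent in TTX, she should check light delivery and expression first, and only afterward consider 4-AP.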